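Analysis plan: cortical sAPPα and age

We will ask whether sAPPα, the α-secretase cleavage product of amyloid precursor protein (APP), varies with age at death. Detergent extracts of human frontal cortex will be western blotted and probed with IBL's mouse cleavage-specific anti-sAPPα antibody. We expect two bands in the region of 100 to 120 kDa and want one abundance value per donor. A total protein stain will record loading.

Both bands will be counted. Adding bands causes trouble when this kind of extract is probed with Millipore's antibody against APP's Kunitz protease inhibitor (KPI) domain. That reagent detects an unidentified protein near 100 kDa, besides the 120 kDa band that aligns with cleaved APP. Its bands need aligning against sAPPα and sAPPβ signals and measuring separately, and it cannot distinguish cleaved from full-length APP.

Our antibody is IBL's anti-sAPPα, which does not detect the unidentified protein. Its upper band is sAPPα from KPI-containing splice forms, and its lower band is sAPPα from APP695, which lacks that domain. Both belong in the quantity we want, and dropping the lower one would discard real signal.

For each lane, we will subtract local background from the two bands, add them and divide by the total protein signal. Values will be expressed relative to a common reference extract on each gel and averaged across replicate lanes. We will then regress this total tissue sAPPα value on age, with one observation per donor.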